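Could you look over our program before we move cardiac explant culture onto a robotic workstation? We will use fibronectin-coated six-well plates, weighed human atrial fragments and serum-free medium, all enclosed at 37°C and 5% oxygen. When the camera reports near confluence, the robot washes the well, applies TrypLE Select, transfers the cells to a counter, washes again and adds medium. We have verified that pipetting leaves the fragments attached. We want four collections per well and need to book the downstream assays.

Add a fibronectin dispense between the last wash and the feed. As written, your program coats each well once and then repeatedly exposes it to protease. A single short exposure may remove that coating, and your medium has no serum to replenish it. Cells would still leave the fragments, but they could bunch up or retreat, and the camera might never trigger a second collection. Extra washes would not help, and matrix deposited by the cells is not a dependable substitute.

Program the loop this way.

1. Empty the well and wash with calcium- and magnesium-free saline.
2. Dispense 1× TrypLE Select and hold at 37°C until detachment, with a cutoff around seven or eight minutes.
3. Add diluent, transfer the cells, and wash out leftover enzyme at low flow.
4. Dispense 10 µg/mL fibronectin in saline and hold for 30 minutes at 37°C. Start near 1 mL per well, making sure it covers the floor and fragments.
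5. Aspirate, add complete serum-free medium and return the plate to incubation.
6. Trigger the next collection near confluence. With your continuous temperature and oxygen control, that could take only two to five days, but allow a week.

If the hold ties up the deck, put 10 µg/mL fibronectin in the post-harvest medium instead.

Have the camera flag wells with aggregates and a bare floor. Review their image sequences before discarding any tissue, since cells that come out and turn back suggest an adhesion fault.

Support for this fix is still slim, the mechanism is unconfirmed, and the effect may vary with equipment. During commissioning, distribute equal tissue masses from several donors among your original loop, the recoating loop and the supplemented feed. Book assays from the resulting viable counts per milligram and second-to-first collection ratios. For wells that get no new fibronectin, commit only the first collection.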